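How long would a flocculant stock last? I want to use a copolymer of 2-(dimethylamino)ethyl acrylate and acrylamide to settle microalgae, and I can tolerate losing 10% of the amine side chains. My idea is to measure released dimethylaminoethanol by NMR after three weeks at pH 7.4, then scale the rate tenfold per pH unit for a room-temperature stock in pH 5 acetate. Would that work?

Expect that to overestimate the lifetime badly. In the related hydroxyethyl acrylate copolymer, that pH drop slows hydrolysis about tenfold, not 250-fold, and loss is fastest early, which a three-week average hides. Assume yours does likewise. Follow the released fraction x in your pH 5 acetate over the first days, and fit the initial slope k1 of −ln(1 − x) against time. Your hold is −ln(0.90)/k1. Test that hold, repeating with stronger buffer if pH drifts. Keep it if loss is under 8%, allowing for NMR error, and otherwise shorten it.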